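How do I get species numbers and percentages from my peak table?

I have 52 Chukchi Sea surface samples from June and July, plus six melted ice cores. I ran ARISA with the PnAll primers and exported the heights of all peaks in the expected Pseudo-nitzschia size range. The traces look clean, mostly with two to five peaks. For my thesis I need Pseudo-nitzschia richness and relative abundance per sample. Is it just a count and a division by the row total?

That would probably count another genus. PnAll is a perfect match to Fragilariopsis oceanica, which gives a 190 bp peak. Expect it in ice, and don't assume summer water is free of it. With only one or two true species in a sample, that peak raises richness by 50–100%. It also multiplies every real percentage by 1 − f, where f is its fraction of the signal.

Start by sizing some sequenced products on your instrument and applying the offset you measure. Don't borrow another lab's value or use bins wider than 1 bp.

Next comes the essential part, which is giving each column an identity.

| Corrected size (bp) | Assignment |
|---|---|
| 142 | P. pungens |
| 147 | P. obtusa |
| 150, 151 | P. seriata (150 can also be P. australis) |
| 168 | P. delicatissima |
| 178 | P. arctica |
| 180 | P. granii |
| 190 | F. oceanica, non-target |
| Any other | Unassigned |

The 178 and 180 peaks run one base above their predicted lengths. Resist calling the leftovers "Pseudo-nitzschia sp.", since they may come from other cold-water genera.

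Your richness is the number of confirmed Pseudo-nitzschia species, with 150 and 151 counted together. Quote an upper estimate that includes unassigned peaks too.

Your relative abundance is a species' height divided by the summed heights of confirmed Pseudo-nitzschia in that sample. A core showing only 190 therefore has zero richness and undefined percentages. Give F. oceanica and the unassigned peaks their own columns, as shares of the full row total.

To check yourself, put the unassigned heights back into the denominator and sequence any peak that changes a conclusion. Sequence your frequent peaks now and at intervals, and search any regional diatom sequences for primer sites and expected lengths.

When comparing with earlier work, match its conventions, which may mean peak heights, a 3% cutoff and 190 left in the denominator. Those choices aren't established as best. Nor has the target-only calculation been checked against cell counts, so describe your percentages as amplified ITS1 copies.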